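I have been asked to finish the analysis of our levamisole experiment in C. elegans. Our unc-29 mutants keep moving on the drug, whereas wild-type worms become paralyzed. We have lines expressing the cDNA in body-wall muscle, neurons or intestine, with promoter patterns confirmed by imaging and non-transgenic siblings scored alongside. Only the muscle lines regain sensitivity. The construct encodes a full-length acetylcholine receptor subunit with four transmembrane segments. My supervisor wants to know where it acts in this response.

Before I write "muscle," is there any way the product could have worked outside the cells that made it? That concern arises with proprotein convertases, which pass through the secretory pathway and sometimes rescue from tissues that make no detectable substrate, possibly after release. Findings on that differ between labs and phenotypes, so with such an enzyme I would check for myself by expressing it in several tissues and removing it from each native one.

UNC-29, however, is part of an ion channel embedded in the membrane. It conducts current in the cell that makes it, so secretion offers no competing explanation. The promoter patterns have also been checked. I can read this rescue in the ordinary way.

For each line, I will calculate fractional rescue as (M − T)/(M − B), where M, T and B are the fractions still moving among non-transgenic mutant siblings, transgenic animals and wild type. I will plot independent lines separately with their uncertainty, and report that UNC-29 acts in body-wall muscle to restore levamisole sensitivity.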